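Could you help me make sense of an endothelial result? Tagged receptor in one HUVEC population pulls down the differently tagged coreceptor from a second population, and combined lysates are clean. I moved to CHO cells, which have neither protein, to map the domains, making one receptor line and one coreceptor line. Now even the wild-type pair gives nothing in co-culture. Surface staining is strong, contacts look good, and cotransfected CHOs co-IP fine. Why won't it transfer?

My best bet is that the interaction needs both proteins on the same cell, on one or both sides of the contact. Your HUVECs presumably supplied endogenous copies alongside the tagged ones, and splitting them between CHO lines removed that. Either a cis complex is the unit that binds across the junction, or one protein binds itself in trans and carries the other along.

Keep one tag per population and add untagged partners. Compare four co-cultures: your current pair, coreceptor added to the receptor line, receptor added to the coreceptor line, and both additions. Transient transfection will do. Plate 1:1, harvest confluent after about 24 hours, and keep your HUVEC lysis conditions and mixed-lysate control.

If one addition suffices, test whether the protein now on both sides binds itself in trans. If you need both, that suggests two cis complexes meeting. Either way, map domains one side at a time, using the cotransfection co-IP to identify mutants that simply lose cis binding.

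If all four fail, suspect a missing bridging ligand or endothelial partner. Try complete endothelial medium, HUVEC-conditioned medium or the known ligand, then pair each CHO line with the complementary tagged HUVECs to see which side is deficient. You can always fall back on mapping in HUVECs by knockdown and rescue.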